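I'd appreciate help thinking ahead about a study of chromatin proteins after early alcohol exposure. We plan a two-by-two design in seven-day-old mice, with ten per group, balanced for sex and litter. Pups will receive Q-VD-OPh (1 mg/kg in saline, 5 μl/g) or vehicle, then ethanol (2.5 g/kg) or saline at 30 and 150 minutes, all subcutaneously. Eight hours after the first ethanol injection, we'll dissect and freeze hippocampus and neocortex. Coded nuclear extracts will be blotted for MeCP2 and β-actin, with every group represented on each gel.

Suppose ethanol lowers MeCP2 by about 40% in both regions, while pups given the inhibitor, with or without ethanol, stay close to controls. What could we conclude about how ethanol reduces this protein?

You could conclude that the fall in MeCP2 depends largely on caspase activity in both regions, most plausibly as part of the apoptosis that ethanol triggers at this age. The result would not establish that caspases cut MeCP2 directly, since degradation by other proteases downstream, or loss from the nuclei of dying neurons, would also be prevented.

Q-VD-OPh is an irreversible, broad-spectrum caspase inhibitor, and your eight-hour sample falls within the wave of caspase-3 activation expected from this regimen. The inhibitor-only group shows that the drug does not simply raise MeCP2 and offset an unrelated loss. Balancing litters and putting every group on each gel takes care of the main routine sources of bias.

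Could the inhibitor instead protect by lowering alcohol exposure? It would have to lower it a great deal. A total of 5 g/kg keeps blood alcohol well above the level that triggers apoptosis for many hours. Ethanol leaves the injection site by passive diffusion, pups clear it slowly, and a small dose of a protease inhibitor has no plausible way to multiply that clearance within hours. The vehicle groups also receive the same fluid volume, so altered exposure is not a credible explanation for near-complete protection.

You could reasonably report that early ethanol exposure reduces nuclear MeCP2 in hippocampus and neocortex through a caspase-dependent process.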